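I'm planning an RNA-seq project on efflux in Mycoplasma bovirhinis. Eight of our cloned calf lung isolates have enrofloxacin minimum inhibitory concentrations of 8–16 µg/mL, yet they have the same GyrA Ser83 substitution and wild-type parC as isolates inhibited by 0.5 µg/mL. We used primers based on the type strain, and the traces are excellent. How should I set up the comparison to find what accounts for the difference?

Look for parC′ before paying for RNA-seq. This divergent homolog often coexists with parC and carries the sole Ser80 substitution, while your primers read only the unchanged gene. Sequence one of the eight genomes, find parC′ by tblastn with ParC (genetic code 4), and design specific primers. Then sequence it in both groups. Your GyrA change plus a Ser80 change in either homolog (E. coli numbering) would plausibly explain the high values, although causation is unproven for parC′. Reserve the efflux comparison for isolates that remain unexplained once every copy has been read.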